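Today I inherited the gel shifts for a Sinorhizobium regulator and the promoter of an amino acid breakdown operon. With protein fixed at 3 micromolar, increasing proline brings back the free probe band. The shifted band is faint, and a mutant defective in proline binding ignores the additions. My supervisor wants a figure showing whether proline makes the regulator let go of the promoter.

These bands arise after probe has partitioned among free DNA, soluble complex and aggregates that cannot enter the gel. Proline could refill the free band from either of the last two. Both routes require proline binding, so my mutant cannot distinguish them.

I will first see whether unrelated DNA of similar length also disappears without discrete bands as protein increases. Then comes the crucial accounting. I will rescan with the wells included and scale each signal to the DNA-only lane's total, giving missing = 1 − free − complex − well − smear. If that faint complex persists while well or missing signal declines, proline is probably preventing precipitation.

To confirm, I will centrifuge both proteins with and without DNA and proline, watching for pellets and supernatant losses.

The figure needs solution Kd values from cleared, complete titrations with no ligand, saturating proline and a nonbinding analogue. Heavy pelleting means repeating with less protein or a better buffer. I will write "release" only if Kd(proline)/Kd(no ligand) rises convincingly beyond replicate noise and the analogue's ratio.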